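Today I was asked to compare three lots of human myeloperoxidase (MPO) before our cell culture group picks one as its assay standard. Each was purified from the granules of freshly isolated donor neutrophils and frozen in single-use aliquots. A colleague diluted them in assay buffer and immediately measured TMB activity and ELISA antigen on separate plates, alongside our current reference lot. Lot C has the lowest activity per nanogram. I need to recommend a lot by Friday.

These numbers come from two readings of one sample: TMB reports working enzyme, while the ELISA reports MPO protein whether it works or not. A low ratio therefore points to a larger inactive share.

If the MPO had accumulated in conditioned medium, I would worry that peroxide from each culture had inactivated a different amount, and I would want the cells regrown with catalase. These lots, though, came from granules of fresh cells and went from freezer to buffer to plate. There was no conditioning period to protect. What I need to know is how active each lot is as supplied, and catalase would only consume my assay's peroxide.

I will do the usual calculation. After subtracting blanks, I will check that the dilutions fall within both curves, convert the signals using our reference lot, and take 100 × active MPO / total MPO. If C stays lower by more than the scatter between aliquots, it is the less active preparation. I will recommend the lot with the highest reproducible value.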